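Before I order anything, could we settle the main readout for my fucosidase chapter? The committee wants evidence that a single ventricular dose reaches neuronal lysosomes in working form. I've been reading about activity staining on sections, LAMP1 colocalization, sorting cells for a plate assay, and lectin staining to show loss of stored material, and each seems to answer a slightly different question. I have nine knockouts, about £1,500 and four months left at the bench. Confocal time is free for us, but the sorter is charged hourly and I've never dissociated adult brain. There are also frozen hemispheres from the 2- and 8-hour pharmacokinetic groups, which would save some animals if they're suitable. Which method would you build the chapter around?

I'd build it around lectin staining for storage loss, with NeuN and LAMP1 on your free confocal. Clearance from neuronal lysosomes is your best evidence that the enzyme works there. Colocalization alone shows only location, activity stains localise poorly, and sorting risks your time and budget.

Use five treated and four vehicle knockouts, plus wild-type tissue, collected about a week after dosing. Fix one hemisphere for biotinylated UEA-I, scored blind per mouse, and freeze the other for 4-MU activity.

The 2- and 8-hour hemispheres are probably too early for clearance, but suit bulk activity assays if unfixed. Ventricular enzyme may take a couple of days to show in neurons, so blank neurons there wouldn't mean failed delivery. Before dosing, pilot the lectin on these hemispheres against wild-type, with a 100 to 200 mM fucose competition control. If separation is poor, try AAL, then fall back on neuronal LAMP1 area plus enzyme colocalization.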